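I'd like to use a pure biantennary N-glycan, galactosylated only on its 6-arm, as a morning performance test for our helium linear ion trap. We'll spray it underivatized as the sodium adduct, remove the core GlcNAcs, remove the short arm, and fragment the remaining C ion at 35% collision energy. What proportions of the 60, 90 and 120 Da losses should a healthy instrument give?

Your test ion is manufactured inside the trap, by one of two possible sequences. An empirical fingerprint can depend on that sequence as well as on the structure you would draw, so a target value has to come from an ion prepared the same way.

The familiar target for a 1→6 linkage is about 5:3.5:1, which applies to residues that were never branched or that lost the core last. Your final preparative step instead takes the 3-arm off a 3,6-branched mannose. For unknown reasons, this roughly doubles the 90 Da loss relative to the 60 Da loss. With the familiar target, you would fail a healthy instrument or discard a good standard as contaminated.

Expect about 4:6:1, allowing ±1 on the middle figure and ±0.5 on the last. The 90 Da loss will lead even though the linkage is purely 1→6, and it indicates 1→3 only when it is at least five times each of the others. Write the cleavage order beside the acceptance limits. When setting up the test, also start again from the intact glycan, remove the short arm before the core, and confirm that the pattern moves to about 5:3.5:1.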